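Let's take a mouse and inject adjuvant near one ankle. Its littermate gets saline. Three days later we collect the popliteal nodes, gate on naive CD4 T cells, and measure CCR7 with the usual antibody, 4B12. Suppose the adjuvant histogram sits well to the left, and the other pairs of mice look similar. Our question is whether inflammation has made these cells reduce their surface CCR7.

Think about how that histogram was made. The cells were sitting among chemokines, and your antibody arrived afterward. Where CCL19 already occupies CCR7, 4B12 binds poorly. More ligand can mean less light, with every receptor still in place.

So we take the ligand off and ask again. Keep the cells cold and make two tubes per mouse, including the saline mice. One gets a mock wash. The other gets ice-cold 0.2 molar acetic acid with 0.5 molar sodium chloride, for something like 15 to 60 seconds. Flood with cold buffered medium, wash twice, and only then stain both the same way.

Do the adjuvant cells climb to meet the washed controls? That points to masking. Do the controls sink instead? You've probably damaged them. Is there still a gap? Look for internalized receptor and reduced mRNA.

Labs haven't all found the same thing, so test this yourselves. Put CCL19 on control cells on ice, see whether they dim, and find the briefest wash that brings them back with viability and markers preserved.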